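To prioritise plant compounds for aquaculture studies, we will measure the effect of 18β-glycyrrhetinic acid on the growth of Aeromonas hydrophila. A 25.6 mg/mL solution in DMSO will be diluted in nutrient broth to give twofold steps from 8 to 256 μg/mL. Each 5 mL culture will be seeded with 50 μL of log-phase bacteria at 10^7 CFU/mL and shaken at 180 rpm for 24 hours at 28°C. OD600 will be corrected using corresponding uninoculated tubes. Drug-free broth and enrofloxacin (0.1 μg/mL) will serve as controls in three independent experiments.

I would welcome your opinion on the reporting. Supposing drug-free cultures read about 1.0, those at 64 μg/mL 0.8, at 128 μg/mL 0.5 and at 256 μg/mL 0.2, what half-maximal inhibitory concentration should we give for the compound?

Let's imagine that our number proved wrong although both controls behaved. What could they have missed? Neither is described as matching the DMSO, which rises with the dose. Our stock is diluted 100-fold at 256 μg/mL, giving 1% DMSO, and we have 0.5% at 128 μg/mL. Aeromonas, like most Gram-negative rods, should barely notice that over 24 hours, since substantial inhibition generally takes several per cent. Even a 5% loss of growth from the solvent would shift our midpoint only to roughly 135 μg/mL. A 1% DMSO tube is a cheap confirmation, but solvent is an implausible explanation for this curve.

We might also suspect precipitation, because glycyrrhetinic acid is poorly soluble in water. However, our matched uninoculated tubes subtract that turbidity. Growth could alter the precipitate somewhat, but the residual error would need to be around 0.2 OD units to move the midpoint by half a dilution step or more, which is unlikely unless the blanks are very cloudy.

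So we can read the result directly. Growth is 80%, 50% and 20% of control at 64, 128 and 256 μg/mL. We should report an IC50 of about 128 μg/mL (roughly 270 μM), as a nominal concentration based on OD600 after 24 hours in nutrient broth at 28°C. The MIC was not reached and exceeds 256 μg/mL.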